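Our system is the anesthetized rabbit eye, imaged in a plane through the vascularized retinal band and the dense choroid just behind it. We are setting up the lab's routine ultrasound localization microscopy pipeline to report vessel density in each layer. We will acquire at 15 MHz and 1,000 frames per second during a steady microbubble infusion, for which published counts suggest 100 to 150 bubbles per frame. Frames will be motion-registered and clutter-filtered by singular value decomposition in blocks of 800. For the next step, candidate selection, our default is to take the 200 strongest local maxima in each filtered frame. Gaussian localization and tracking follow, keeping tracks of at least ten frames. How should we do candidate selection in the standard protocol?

Candidate selection must give bubbles in each layer a comparable chance of detection, so that a difference in mapped density reflects the vessels.

With 100 to 150 bubbles and one peak per bubble, a quota of 200 would keep them all and admit 50 to 100 false peaks. Random noise rarely links across ten frames, so tracking should remove most of that surplus, while registration and clutter filtering limit tissue residue.

That margin, however, rests on counts from other preparations, and the quota is spent on maxima, which can outnumber bubbles. The choroid carries far more blood than the retina, and its crowded bubbles are expected to produce bright interference peaks and sidelobes. Just two maxima per bubble would give 200 to 300 candidates. Because ranking covers the whole frame, these choroidal peaks could displace weaker, real retinal echoes, particularly from slow bubbles already attenuated by the clutter filter.

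Tracking would amplify this loss. A retinal bubble selected independently in 80% of frames has only about an 11% chance of appearing in ten given consecutive frames. The result would be a dense choroid beside a sparse retina, which is also what the true anatomy should look like. Neither a plausible image nor a candidate count fixed at 200 would expose the error, and retinal density would depend partly on choroidal brightness.

The standard protocol should therefore replace the fixed quota with a threshold relative to local noise, keeping every maximum that exceeds it and letting the count vary. Set that threshold by depth from a pre-infusion recording processed with the same registration and filtering, choosing the same low false-detection rate in both layers. Gaussian localization and ten-frame tracking can then follow as planned.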